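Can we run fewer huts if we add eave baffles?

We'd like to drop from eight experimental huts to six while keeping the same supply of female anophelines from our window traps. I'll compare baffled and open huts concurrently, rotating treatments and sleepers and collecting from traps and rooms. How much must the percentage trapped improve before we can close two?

No percentage can justify closing them. Baffles can add around 20 points to it while rooms hold fewer anophelines and traps yield no detectable extra. Labs don't all see this, so check your own trap and room counts by species. Estimate the baffled-to-open ratio of trap catch per hut-night, with a confidence interval, adjusting for hut, sleeper and date. Six huts replace eight only at a ratio of at least 8/6. Close two if the lower limit reaches that, and otherwise keep all eight.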